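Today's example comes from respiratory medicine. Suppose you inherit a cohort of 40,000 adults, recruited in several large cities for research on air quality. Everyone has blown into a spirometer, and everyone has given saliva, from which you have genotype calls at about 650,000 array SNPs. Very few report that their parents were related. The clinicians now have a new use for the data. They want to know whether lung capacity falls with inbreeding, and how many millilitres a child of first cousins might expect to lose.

A quick regression on PLINK's F_UNI would probably understate that loss. F_UNI tracks homozygosity at common SNPs, but the recessive variants responsible appear to be mostly rare. Chance matches at common SNPs therefore act as measurement error and flatten your line. Long runs of homozygosity, or ROH, are different: both copies descend from one ancestor, so even untyped rare variants inside them are homozygous.

Use the genome fraction in those runs, F_ROH, and remember this relation:

β_UNI ≈ β_ROH × var(F_ROH)/var(F_UNI).

With twice the variance, F_UNI gives half the slope. Outbred cohorts like ours suffer most, however many people we recruit.

First, separate ancestries and arrays. Keep called autosomal genotypes, dropping SNPs below 5% minor allele frequency and any SNP or person with over 3% missingness. Don't impute or prune for linkage disequilibrium.

Second, give PLINK the options on this slide:

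```
--homozyg --homozyg-window-snp 50 --homozyg-snp 50
--homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50
--homozyg-window-missing 5 --homozyg-window-het 1
```

Third, divide each person's total ROH kilobases by 3,000,000.

Fourth, regress lung capacity on that fraction, age, sex and at least ten principal components. Multiply the slope by 0.0625 for the clinicians' answer. The slope's standard error is roughly residual SD/(√N × SD(F_ROH)), so be prepared for a wide interval.

Finally, test your result, because laboratories have had mixed experiences with this approach. Obtain F_UNI with `--ibc`, see whether the variance ratio predicts its slope, and fit both measures together. F_ROH should dominate. Then jointly fit runs of 1.5–5 Mb, longer runs and homozygosity outside runs. You want similar slopes for the first two and little from the third. An effect confined to the longest runs could be social confounding. Check linearity across F_ROH bins, and try adjusting for religiosity and education, remembering that inbreeding may itself affect education.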